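When you break one thing, what else breaks? In leaves, silencing the helper protein BAK1 dampens signalling by the overexpressed receptor SOBIR1. It also lowers the amount of receptor, possibly by destabilising it, so BAK1's signalling role can be overstated.

In starved Zymomonas bacteria, deleting ATP synthase's catalytic part removes an acid-triggered ATP rise. Other ways of making ATP suffer too, and nobody knows why. The shared error is to assign a compound defect to a single function.

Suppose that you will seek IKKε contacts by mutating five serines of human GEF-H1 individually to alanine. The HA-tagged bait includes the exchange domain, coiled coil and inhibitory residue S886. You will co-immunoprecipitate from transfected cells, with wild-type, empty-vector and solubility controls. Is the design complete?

Match the parts first.

| Alteration | Intended loss | Possible extra loss |
|---|---|---|
| BAK1 silencing | Signalling help | Receptor supply |
| Synthase deletion | One ATP source | Other ATP sources |
| Alanine substitution | One contact | The uninhibited state |

As designed, the scan could report too many essential residues, because an inhibited protein can be abundant and soluble.

The fact to learn is that an alanine can block binding by increasing distant inhibitory phosphorylation, as GEF-H1 S399A does at S886. Expand the panel to twelve constructs: wild type, S886A, and five candidates on each. Blot for IKKε and phospho-S886, normalise to precipitated bait, and compare each candidate with its own background. Higher phosphorylation with rescue by S886A suggests regulation, while partial rescue leaves room for a contact as well.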